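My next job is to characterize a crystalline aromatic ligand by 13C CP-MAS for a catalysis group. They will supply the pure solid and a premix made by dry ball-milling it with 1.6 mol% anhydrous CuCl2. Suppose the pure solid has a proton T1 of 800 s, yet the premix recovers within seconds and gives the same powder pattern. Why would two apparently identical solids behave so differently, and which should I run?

An unchanged lattice doesn't guarantee unchanged relaxation. Dry milling with this salt can shorten proton T1 roughly a thousandfold without a detectable change of form, and no solvent is needed. That rests on slim evidence from benzamide:nicotinamide, so I need to check what is happening in this ligand.

Dispersed paramagnetic centres relax nearby protons, and spin diffusion carries the effect further. Copper(II) is therefore a likely cause. However, the mill may also create defects and mobile regions that do much of the work, and these two samples can't separate those explanations.

I'll request a third portion, milled identically without copper. I'll check its pattern against the pure solid, compare linewidths, look for new NMR peaks and extend the recovery curves to long delays in case some material remains slow.

Fast relaxation is worth having, since the pure ligand needs about 17 minutes per scan. If plain milling is enough and preserves structure and resolution, I'll use that portion at 1.3 times its T1. If only the premix passes, I'll use that, and if neither does, I'll run the pure solid.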